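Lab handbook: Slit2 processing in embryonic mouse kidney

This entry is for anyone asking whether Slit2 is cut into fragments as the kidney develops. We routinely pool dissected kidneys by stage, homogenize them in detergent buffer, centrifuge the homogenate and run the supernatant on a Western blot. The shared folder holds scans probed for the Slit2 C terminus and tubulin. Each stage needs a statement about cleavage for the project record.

Never score cleavage from an absent C-terminal band alone, since full-length protein may extract more readily than its fragments.

1. Read the whole lane, including 40 and 80 kDa. Fly embryo Slit gives an 80 kDa C-terminal band without collagenase in some labs, but little signal elsewhere until digestion uncovers a 40 kDa band. This is unexplained, and mouse sizes and behavior need checking here.
2. Probe the N terminus, because that fragment indicates cleavage even without its partner.
3. Gently dissociate fresh kidneys, spin and blot the medium, which may carry released fragments. Tubulin there suggests cell damage.
4. Extract the detergent-insoluble pellet in hot SDS to see what clearing removes.
5. To test matrix retention, start from the fly conditions. Give washed cells in 20 µL PBS 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside an enzyme-free sample.
6. Spin at 4,000 × g for seven minutes and blot both fractions. A band requiring digestion is consistent with retention.
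7. Digest soluble full-length Slit2 too, because the enzyme preparation might create that band.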